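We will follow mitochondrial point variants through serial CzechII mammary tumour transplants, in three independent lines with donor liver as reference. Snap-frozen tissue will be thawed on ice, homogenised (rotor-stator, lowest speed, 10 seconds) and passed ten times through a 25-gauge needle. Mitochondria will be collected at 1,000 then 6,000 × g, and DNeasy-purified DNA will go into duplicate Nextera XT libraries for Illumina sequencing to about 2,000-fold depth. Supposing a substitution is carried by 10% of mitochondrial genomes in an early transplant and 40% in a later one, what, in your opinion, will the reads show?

The read fraction will track the genome fraction unless some step favours one allele or adds sequence from elsewhere. Breakage is the first candidate. Freezing, homogenisation and column purification may nick or fragment the 16.3 kb circle, but Nextera deliberately cuts DNA to a few hundred bases. Damage would have to leave pieces about that short to matter, whereas this handling should leave many kilobases. Breakage is also indifferent to a single substitution. Mitochondria ruptured by thawing cost yield without selecting an allele.

Template supply is the next consideration. The 1 ng library input corresponds to roughly 60 million mitochondrial genomes if pure, and 600,000 even if only 1% is mitochondrial. Both far exceed 2,000-fold depth, which needs only about 33 Mb of mitochondrial sequence, so templates should not run out. With independent reads, the sampling standard deviation is about 0.7 percentage points at 10% and 1.1 at 40%. Sequencing errors of roughly 0.1 to 1% are also small beside a 30-point change.

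Nuclear copies of mitochondrial sequence could dilute or mimic a variant, because the 6,000 × g pellet is crude. However, a cell has hundreds to thousands of mitochondrial genomes against a few copies of a given nuclear insert, and the 1,000 × g spin removes most nuclei. Their likely contribution is around a percent or less, which matters for very rare variants but not here.

The reads should therefore show the substitution at about 10% in the early transplant and 40% in the later one: roughly 200 and 800 of 2,000 reads, with sampling ranges of about 9 to 11% and 38 to 42%. Duplicate libraries should agree closely, and donor liver should be at background if the variant arose in the tumour. These fractions describe the whole sampled tissue, including host stroma, and the rise alone does not distinguish selection from drift.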